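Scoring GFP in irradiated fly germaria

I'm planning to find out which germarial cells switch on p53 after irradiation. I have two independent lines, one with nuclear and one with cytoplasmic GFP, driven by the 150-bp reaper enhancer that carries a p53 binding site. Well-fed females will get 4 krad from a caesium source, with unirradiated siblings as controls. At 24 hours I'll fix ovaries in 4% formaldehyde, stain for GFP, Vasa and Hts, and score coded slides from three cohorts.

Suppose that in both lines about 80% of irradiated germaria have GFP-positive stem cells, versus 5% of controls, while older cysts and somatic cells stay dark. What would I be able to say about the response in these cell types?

Let's follow the signal from damage to stain. Radiation activates p53, p53 acts on the reaper enhancer, and GFP accumulates until we fix. A rise from 5% to 80% is a large induction, so we mainly need to ask whether something else could draw that cell pattern.

Could the insertion site favour stem cells, or could staining miss the others? Two independent insertions would have to share the same bias, which is unlikely, and agreement between nuclear and cytoplasmic GFP argues against a localisation artefact. Vasa and Hts show whether antibodies reach the cysts, and they let us identify stem cells as germ cells at the niche with an anterior spectrosome. The gamma rays pass through the whole ovary, so the dark cells were irradiated too.

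Could the other cells have responded earlier and gone dark? GFP is stable enough that a strong pulse in surviving cells should generally remain visible at 24 hours. We could miss a weak response or cells that died and were cleared, but that hardly explains intact cysts and somatic cells being consistently negative. Persistence also means that GFP in an immediate daughter could be inherited from a stem cell.

Finally, we are reading one enhancer. Its binding site and radiation response make p53 the likely driver, though loss of signal in a p53 mutant would establish that. Other p53 targets could behave differently in the dark cells.

We can therefore say that irradiation selectively induces this p53 reporter in germline stem cells, with no detectable induction in the older cysts or somatic cells present at 24 hours after 4 krad. That is good evidence for a cell-type-selective p53 response, although it doesn't imply that the dark cells escaped damage or lack every damage response. The 80% describes germaria with positive stem cells, rather than the fraction of stem cells responding.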